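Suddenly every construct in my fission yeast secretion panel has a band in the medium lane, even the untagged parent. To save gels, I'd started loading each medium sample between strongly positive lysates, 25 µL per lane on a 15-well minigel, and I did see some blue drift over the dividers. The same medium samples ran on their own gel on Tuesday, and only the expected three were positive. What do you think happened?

Lysate almost certainly spilled into the medium wells. You saw dye cross the dividers, 25 µL is at or beyond the capacity of many 15-well minigels, and a tiny fraction of a strong lysate is enough to give a band. The untagged parent cannot make tagged protein, and the same samples behaved properly on their own gel. I'd trust Tuesday's three positives and disregard the medium lanes on the mixed gels.

For a confirmation or a figure, run the media on their own gel again, including the parent. Load about 10 to 15 µL slowly with gel-loading tips, using a fresh tip each time, and start the run promptly. If you need the full 25 µL, use a 10-well comb or concentrate the samples first. You can still save gels by grouping media on one side and lysates on the other, with the ladder and a lane of sample buffer between them. Load the media first, and dilute the lysates about tenfold so that they don't swamp the exposure.

If the parent is still positive on a medium-only gel, lysate may have got into the tubes during loading, so go back to untouched aliquots and fresh sample buffer. You only need new cultures if no clean medium remains.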